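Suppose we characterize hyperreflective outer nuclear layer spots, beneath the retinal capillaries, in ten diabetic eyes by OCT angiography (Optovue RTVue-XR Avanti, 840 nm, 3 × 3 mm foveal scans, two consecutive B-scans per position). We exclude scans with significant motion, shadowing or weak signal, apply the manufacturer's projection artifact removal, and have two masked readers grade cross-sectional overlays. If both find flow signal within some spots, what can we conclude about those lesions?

Let's start with what the instrument calls flow: a change in signal between two B-scans. Light crossing a capillary is modulated by moving blood, and any bright reflector underneath returns that fluctuation. The outer nuclear layer is normally dark, so we see little projection there. Put a lipid deposit in it, and we have a screen on which overlying flow appears.

Would the software remove this? Projection removal generally uses signal strength relative to overlying layers to decide what is real, so bright spots are exactly where artifact tends to survive. The residue only has to cross the display threshold, which is quite likely here. Our quality exclusions don't address it, and both readers would see the same artifact. We could also get true decorrelation from particles moving in exudative fluid, although that matters less for solid spots.

We can therefore conclude only that some spots show decorrelation, most likely residual projection onto bloodless material. We haven't shown that they are perfused or neovascular. Next we should check each spot for a vessel directly above it, compare with equally bright hard exudates, and look for a reproducible connecting vessel whose course differs from the overlying pattern, ideally confirmed by dye angiography.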